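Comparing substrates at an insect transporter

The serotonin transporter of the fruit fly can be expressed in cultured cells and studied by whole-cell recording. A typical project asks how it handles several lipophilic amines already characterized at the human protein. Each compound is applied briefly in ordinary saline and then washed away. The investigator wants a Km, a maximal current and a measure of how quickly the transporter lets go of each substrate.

A washout current lasts as long as substrate keeps reaching the transporter, and the cell itself can supply it. Lipophilic amines enter as neutral bases, inhibit from within, and later seep out and bind again. Maxima are therefore depressed and decays prolonged.

Record at external pH 5.5 from the outset, using 10 mM MES and a pipette at pH 7.2. Apply each concentration for 5 seconds at −60 mV, normalize to saturating serotonin in that cell, and fit I = Imax·C/(Km + C).

Acid largely restores amplitudes, but decay in buffer can still mislead. Apply five to ten times Km, then switch within 100 ms directly into saturating blocker, also at pH 5.5. Treat serotonin identically and fit single exponentials. The entire difference may vanish, which identifies rebinding. Only persistent slowness supports slow release or a slow conformational step, and matching rates leave both off-rates unresolved.

Evidence covers few amines, and laboratories report mixed results. For the fly protein, first verify that serotonin responses tolerate acid and that the blocker, ordinarily 100 µM cocaine, acts fast enough.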